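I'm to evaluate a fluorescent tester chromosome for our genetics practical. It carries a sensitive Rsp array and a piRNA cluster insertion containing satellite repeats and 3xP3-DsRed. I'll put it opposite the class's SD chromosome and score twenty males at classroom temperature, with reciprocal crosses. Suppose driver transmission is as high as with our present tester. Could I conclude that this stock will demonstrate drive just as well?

Poor survival of fluorescent offspring might exaggerate drive, but the reciprocal crosses will reveal any such bias.

The strong promoter inside a cluster catches my eye. It may leave nearby small RNAs plentiful but ineffective, and such a marker can conceal an insert's ability to weaken drive. Anyone claiming that these RNAs do nothing would need to excise it and retest.

My claim, though, concerns the chromosome exactly as the students will receive it, DsRed included. Drive might stay strong because the extra RNAs are irrelevant, or because the marker masks them. Either way, the class gets the same distorted ratio, and I will have measured it in the right flies under the right conditions.

So yes, that result would justify adopting the stock. I'll run the crosses as planned with the marker in place.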